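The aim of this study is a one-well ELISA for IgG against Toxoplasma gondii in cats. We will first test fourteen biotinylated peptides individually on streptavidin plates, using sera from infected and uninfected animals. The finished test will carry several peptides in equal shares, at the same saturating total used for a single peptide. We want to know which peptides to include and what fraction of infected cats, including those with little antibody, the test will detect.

We will combine only the most strongly reactive peptides. A shared well typically reads below a serum's best peptide alone, perhaps because fewer antibodies bind with both arms, so counting cats positive on any individual peptide can overstate sensitivity. Since laboratories differ in how their mixtures perform, we will run about 15 positives, including weak and single-peptide reactors, plus negatives, in both formats with identical detection. Each format will get its own cutoff at matched specificity. A mixture that retains the weak positives will advance to independent sera; otherwise we will retest with fewer peptides.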